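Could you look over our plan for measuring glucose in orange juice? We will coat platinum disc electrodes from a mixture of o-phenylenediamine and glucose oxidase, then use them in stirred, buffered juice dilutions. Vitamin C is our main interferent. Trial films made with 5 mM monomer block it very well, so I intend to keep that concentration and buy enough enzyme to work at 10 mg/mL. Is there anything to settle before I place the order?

Hold the order until you have tried 300 mM monomer. Your films may seal well yet contain little active enzyme, and dilute baths can give tens of times less glucose signal. Raising the enzyme-to-monomer ratio is no assurance of better loading.

Coat several discs at 300 mM with just 1 mg/mL enzyme, using +0.7 V versus saturated calomel for 15 minutes. At that monomer level, extra enzyme usually buys little. Make your proposed recipe alongside them. Findings vary among laboratories, and discs may behave differently from wires, so this comparison is your check.

Calibrate toward glucose saturation and fit J = Jmax/(1 + KM/[glucose]), where J is current density. A low Jmax suggests poor active loading. Divide each glucose slope by the same disc's peroxide slope to distinguish that from poor detection, taking about 2% as a rough guide.

Then choose the recipe with the lowest vitamin C current divided by glucose current at the concentrations in your diluted juice. If you later want less monomer, reduce it gradually, keeping 300 mM controls.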